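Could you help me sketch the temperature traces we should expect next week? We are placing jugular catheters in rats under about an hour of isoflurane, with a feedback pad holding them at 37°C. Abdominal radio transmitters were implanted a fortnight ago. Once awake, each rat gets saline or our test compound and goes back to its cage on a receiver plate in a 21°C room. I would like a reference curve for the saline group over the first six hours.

Draw a dip. Start at 37°C, fall to about 34.5°C roughly 45 minutes after waking, and climb back over the next few hours. Make the group average slightly shallower, since individual minima will not coincide.

A flat line seems reasonable because isoflurane clears quickly. However, anesthesia opens skin vessels and suppresses heat production, and thermoregulation can stay impaired after waking. Your pad only hides this until the rat leaves it. The evidence is limited, and depth and timing will vary with strain and room, so check your own animals.

1. Pilot a few saline rats, recording every five minutes and noting the air temperature beside the cages.
2. To limit cooling, put each cage half over a 37°C mat for about six hours, checking that the receiver still works.
3. Compare each rat's minimum, time to minimum and time below 36°C. Read the absolute values too, because matching groups may both be cold.
4. Record through 24 hours, and extend warming if any rat cools again.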